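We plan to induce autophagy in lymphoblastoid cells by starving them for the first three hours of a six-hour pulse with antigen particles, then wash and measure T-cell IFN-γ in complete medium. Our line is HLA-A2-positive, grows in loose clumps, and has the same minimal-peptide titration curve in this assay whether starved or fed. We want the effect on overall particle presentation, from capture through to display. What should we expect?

You needn't fear starving the T cells, since the coculture is in complete medium. A subtler issue is that a sweeping treatment can change cells' ability to report an event, and so counterfeit a change in the event. The import blocker importazole, for instance, can diminish the very protein used to track nuclear entry, possibly by reducing its expression.

For that to happen here, starvation would have to alter the response to a given amount of displayed antigen. Rapamycin can depress peptide responses even after washout, which is why its effects can't be read directly as processing. Your identical peptide curves settle the point for starvation, because a fixed input gives the same output.

Expect a probable rise, although evidence is limited. Starvation can increase uptake, but your question includes capture, so that counts. Compare starved and fed cells at a subsaturating particle dose as planned, and report the ratio as the change in overall particle presentation.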